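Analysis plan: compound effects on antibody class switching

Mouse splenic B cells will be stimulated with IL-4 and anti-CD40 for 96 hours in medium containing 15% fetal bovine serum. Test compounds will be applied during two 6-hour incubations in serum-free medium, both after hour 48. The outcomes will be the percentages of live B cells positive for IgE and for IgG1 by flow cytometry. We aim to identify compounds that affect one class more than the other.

Each compound will be compared with vehicle wells given the same washes, serum-free periods and supplement. Controls left in serum are unsuitable because, in these cultures, two such periods lower the IgE-positive fraction by themselves while leaving IgG1 nearly unchanged. Fetal bovine serum supplies glucocorticoid activity that supports IgE switching, so removing it could make an inactive compound look IgE-selective.

Every serum-free incubation will contain 5 ng/mL IL-4, 0.5 µg/mL anti-CD40 and one of the following supplements.

- Where added protein is acceptable, we will use 2% B-27, which contains corticosterone and fully restores IgE switching.
- Where protein must be excluded, as with compounds that would bind the albumin in B-27, we will use 100 ng/mL corticosterone or dexamethasone. Either restores switching, although the level may differ from that in serum.

Cells will then be washed and returned to serum medium. Because added steroid can itself raise IgE, its dose will be identical within each comparison. We will judge selectivity solely against these matched, supplemented controls.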